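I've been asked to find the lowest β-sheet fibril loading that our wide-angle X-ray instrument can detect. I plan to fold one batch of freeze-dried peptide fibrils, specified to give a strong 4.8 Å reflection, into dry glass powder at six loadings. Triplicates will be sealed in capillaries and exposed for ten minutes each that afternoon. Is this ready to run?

I'm letting one feature stand for an amount, which undercounts whenever some of the target comes in a form without that feature. Short PCR targets miss viral integration like this when the DNA breaks outside them. Peptide β-sheets can likewise lose their 4.8 Å reflection, possibly through oblique packing, and show a peak near 6 Å that may be sheet stacking.

But that would require packing to differ between my samples. They all contain the same dry fibrils, and gentle blending with glass changes only how many sit in the beam.

So it's ready. I'll subtract a glass-only background, integrate the peak near q = 1.31 Å⁻¹ and plot its area against loading. The lowest loading reliably above the blanks gives the limit for this material.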